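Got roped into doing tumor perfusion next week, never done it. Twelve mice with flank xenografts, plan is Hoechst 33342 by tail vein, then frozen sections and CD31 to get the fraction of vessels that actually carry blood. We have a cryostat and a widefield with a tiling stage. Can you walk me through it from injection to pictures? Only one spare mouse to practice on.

I'd give 15 mg/kg Hoechst, euthanize exactly one minute later and freeze the tumors unfixed. Timing matters because the dye keeps spreading from perfused vessels. Take your spare mouse, ideally tumor-bearing, all the way to pictures before starting the twelve.

- Make 3 mg/mL Hoechst 33342 in sterile saline from a water stock, protected from light. A 20 g mouse gets 100 µL.
- Warm the tail and inject a lateral vein with a 29 or 30 gauge needle, starting distally so you can retry higher. Resistance or a bleb means a miss. Borrow an experienced injector if you can.
- Euthanize by a rapid approved method, usually cervical dislocation, without flushing. Excise immediately, freeze in OCT in dry ice-cooled isopentane and store at minus 80°C. Freeze some kidney too, to distinguish a failed injection from a poorly perfused tumor.
- Cut 10 µm sections at about minus 20°C, at three to five levels per tumor, keeping adjacent spares.
- Air-dry in the dark and tile the Hoechst on dry sections at 10x, with 10% overlap and fixed, unsaturated exposure. Do this before any fixative, buffer or mountant, because wetting can spread the dye to other nuclei and make unperfused vessels look perfused. Image a practice section before and after wetting to see how much yours moves.
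- Fix in cold acetone for 10 minutes, dry, rinse and block in 5% goat serum for 30 minutes. Apply rat anti-mouse CD31, such as MEC13.3, at about 1:100 overnight at 4°C.
- Wash three times in PBS, add mouse-adsorbed goat anti-rat Alexa Fluor 594 at 1:500 for an hour, wash and mount without DAPI. Include a no-primary control.
- Tile again and align the scans in Fiji, using tissue edges and holes as landmarks.

The perfused fraction is the number of CD31 vessels with surrounding Hoechst in the dry scan divided by all CD31 vessels. Score blind, exclude necrosis and skin, and report one value per mouse.

If alignment proves troublesome, inject 100 µg of far-red tomato lectin five minutes before euthanasia, protocol permitting. It survives staining, so one scan suffices.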